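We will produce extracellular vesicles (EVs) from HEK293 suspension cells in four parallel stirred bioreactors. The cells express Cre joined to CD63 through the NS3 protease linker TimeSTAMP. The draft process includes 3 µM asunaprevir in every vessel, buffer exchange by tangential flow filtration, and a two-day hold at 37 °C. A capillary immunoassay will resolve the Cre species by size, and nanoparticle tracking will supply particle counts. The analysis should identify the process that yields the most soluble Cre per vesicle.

Amend the design before inoculation so that three vessels never receive asunaprevir. The fourth keeps 3 µM as the uncleaved reference. EVs formed under the drug stay almost entirely uncleaved despite washing and warming, so filtration and a hold cannot be counted on to release Cre. Without drug, cleavage appears slow enough for some fusion to be sorted first.

Harvest about 48 hours after transfection, purify, and assay or freeze immediately. Run equal particle numbers beside producer lysates and EVs from an unanchored Cre control flask.

The primary endpoint is free Cre peak area divided by particles loaded. The secondary endpoint is the cleaved fraction, free/(free + fusion), which we treat as fixed at isolation. Confirm luminal location by protease digestion with and without detergent.

These expectations rest on limited blot evidence, so compare one pair of aliquots after 0 and 24 hours at 37 °C. If free Cre is insufficient, schedule a new run, preferably with a Synechocystis DnaB mini-intein linker carrying C1A and S155D, which tends to load more.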